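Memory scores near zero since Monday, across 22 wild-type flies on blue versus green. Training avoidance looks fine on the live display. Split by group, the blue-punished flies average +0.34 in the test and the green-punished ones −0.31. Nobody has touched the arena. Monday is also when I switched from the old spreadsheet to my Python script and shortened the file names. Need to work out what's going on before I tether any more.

My best bet is that the script is scoring every fly as blue-punished, probably because the shortened file names lost the label it uses to set the sign. Flipping the green group gives +0.34 and +0.31, so the real memory score would be about 0.33 and the flies are learning fine.

The quickest check is to run one green-punished fly through both the old spreadsheet and the script. The same magnitude with opposite signs confirms an analysis error. Then I'll print the punished color assigned to all 22 files and compare it with my notes. Wrong labels mean the name parsing is broken, while correct labels mean the sign flip is missing. The index should be (safe time minus punished time) divided by total time.

If the spreadsheet also gives a negative score, I'll check the raw heat log, in case the acquisition software reads the file name too and really punished blue every time. If the heat was right, I'll look at the pretests, since a standing green preference with no learning would give the same split.

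Assuming it's the script, I can rescore all 22 and carry on tethering. I'll store the punished color in a metadata column, make a missing label raise an error, and keep one old file from each group as a test for future edits.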